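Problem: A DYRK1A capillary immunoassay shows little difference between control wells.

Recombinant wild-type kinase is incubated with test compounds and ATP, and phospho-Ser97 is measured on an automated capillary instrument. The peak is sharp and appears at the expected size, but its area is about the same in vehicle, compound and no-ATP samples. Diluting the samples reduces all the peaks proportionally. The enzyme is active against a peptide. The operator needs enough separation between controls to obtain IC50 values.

The likely cause is the protein preparation. DYRK1A phosphorylates Ser97 once, while folding, so the reaction ended before purification. Lambda phosphatase lowers the peak, but ATP will not restore it.

Replace the enzyme with the Y319E or Y319D mutant expressed at 6 °C. Both changes matter. Cold postpones Ser97 phosphorylation, and the acidic residue substitutes for the activation-loop phosphotyrosine that seems to be required first. Wild type made in the cold gains no p-Ser97, even if ATP changes its mobility. Keep Tyr321, since acidic replacements there cause aggregation.

1. Clone the mutant into a cold-shock vector with N-terminal GST and C-terminal Twin-Strep tags. Induce E. coli with 1 mM IPTG for 24 hours at 6 °C.
2. Purify cold on Strep-Tactin and then glutathione resin. Keep the protein bound and omit phosphatase.
3. Use 0.5 pmol per 100 µl of 5 mM MOPS pH 7.2, 2.5 mM β-glycerophosphate, 5 mM MgCl₂, 1 mM EGTA, 0.4 mM EDTA and 2 mM TCEP.
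4. At 37 °C, allow 30 minutes with compound in 1% DMSO, 30 more with 0.1 mg/ml BSA, and two hours with 100 µM ATP. Millimolar ATP can weaken inhibition.
5. Elute in SDS-urea buffer and measure p-Ser97, phosphotyrosine and total kinase. Check that the instrument tolerates this buffer and agrees with an ordinary blot.
6. Subtract the no-ATP peak area from the compound and vehicle areas, divide the first result by the second, and fit a four-parameter logistic curve.

Before resuming the screen, run cold-expressed mutant and wild type with and without ATP. Only the mutant should gain p-Ser97, although their peptide activities should be similar. Compare hits across the Ser97, tyrosine and peptide readouts to judge selectivity. Because the mutant probably imitates the folding intermediate imperfectly, confirm hits on wild type, adding compound before cell-free translation or before induction in cells.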